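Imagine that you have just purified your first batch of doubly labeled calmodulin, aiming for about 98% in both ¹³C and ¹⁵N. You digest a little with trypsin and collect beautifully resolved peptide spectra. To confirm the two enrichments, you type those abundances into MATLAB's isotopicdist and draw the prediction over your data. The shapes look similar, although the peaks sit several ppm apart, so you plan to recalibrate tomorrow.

Test the software first. With only its abundances changed, isotopicdist can miss heavily labeled peptide masses by more than 5 ppm. The evidence is thin, so try it yourselves: complete labeling must add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass. Then switch to a direct centroid calculator, such as emass, and find the enrichment pair that best reproduces the intensities, accepting matches only within 1 ppm. You need that accuracy because the carbon and nitrogen shifts differ by just 6.3 mDa.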